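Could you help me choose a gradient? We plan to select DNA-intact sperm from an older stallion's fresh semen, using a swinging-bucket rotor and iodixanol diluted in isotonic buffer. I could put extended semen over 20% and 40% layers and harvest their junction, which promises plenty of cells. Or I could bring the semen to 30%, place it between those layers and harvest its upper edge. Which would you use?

Osmotic injury is the usual fear with dense media, but your isotonic solutions take care of that. What concerns me is that your first option judges quality by arrival at a single stopping place. Different things stop together whenever a method cannot resolve them, and the mixture then looks pure. Two bacteriophages of similar density, for instance, can come through gradient purification together and be described as one virus.

In your case the unwanted companions are dead and DNA-fragmented sperm, which float on 40% just as intact ones do. The generous harvest would carry about as much fragmentation as the ejaculate, and you might decide that this horse's semen cannot be improved.

Use the second option. In stallions, the dividing density is known to be about 1.163 g/ml, or 30% iodixanol, and 40% simply cushions what sinks. Combine one volume of gel-free semen, one of warm extender and two of 60% stock. Put 2 ml over 2 ml of 40%, cover it with 2 ml of 20%, and centrifuge for 20 minutes at 1,000 × g. If his fragmentation is high, budget for recovering only about a fifth of the sperm. Skim off the mostly malformed cells at the surface, then draw the 20%/30% band without disturbing the one beneath it.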